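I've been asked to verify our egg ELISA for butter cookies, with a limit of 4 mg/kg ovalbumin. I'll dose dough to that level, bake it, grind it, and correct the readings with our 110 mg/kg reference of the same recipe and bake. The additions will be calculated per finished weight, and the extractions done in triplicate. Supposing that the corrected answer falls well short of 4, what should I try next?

People will ask about water lost in the oven, but working per finished weight already covers that.

I'd look instead at the distance between the material that sets my factor and the material that receives it. A conversion remembers the cases it was built on, and predicts their performance everywhere. Gene delivery has an example: a dose of BaEV-coated vector worked out on ordinary cells delivers very little to human cells lacking its better receptor, because that receptor dominated the calibration.

My factor would likewise describe generous amounts of egg. Ovalbumin in cookies can be recovered at about 80% near my reference's level, but only 35–40% near my limit. I can't say why, and our kit may differ, but a corrected answer around 2 would fit. I might wrongly blame my dosing, while real lots were being understated too. More replicates would only sharpen the wrong number, and routine LC-MS/MS may be too insensitive to arbitrate.

So next I'd measure recovery across the limit itself. I'll use a diluted egg premix to bake 0, 2, 4, 8 and 20 mg/kg cookies, extract each several times, and divide each mean reading by the true content. If recovery climbs with level, I'll replace the factor with interpolation between neighbouring references. My original batch can then test the curve, and should come out near 4.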